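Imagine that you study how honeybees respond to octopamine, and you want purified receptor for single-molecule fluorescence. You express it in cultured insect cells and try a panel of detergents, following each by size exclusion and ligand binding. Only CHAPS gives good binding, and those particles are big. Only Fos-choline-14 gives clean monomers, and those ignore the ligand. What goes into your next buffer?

A hurried answer gets the proportions backward. You sensibly decide to use both detergents, but you pour in CHAPS because it kept the protein alive. At four or five parts CHAPS to one part Fos-choline-14, you should expect oligomers. They may bind ligand and look uniform, yet each fluorescent spot would hold several receptors.

Why do we reach for so much? We were taught to stay above a detergent's critical micelle concentration, around 0.5% for CHAPS. Here, though, Fos-choline-14 makes the micelles, and CHAPS is simply an additive that helps preserve binding.

So dissolve your membranes in 0.25% Fos-choline-14 and just 0.1% CHAPS. On the affinity and sizing columns, bring Fos-choline-14 down to 0.1% and stop there, level with CHAPS by weight. Then test the monomer fraction for binding, and check its dimensions by electron microscopy.

These numbers come from one melatonin receptor, and we cannot say whether the ratio or the absolute CHAPS level matters more. For your bee protein, leave Fos-choline-14 fixed and find how little CHAPS you need.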